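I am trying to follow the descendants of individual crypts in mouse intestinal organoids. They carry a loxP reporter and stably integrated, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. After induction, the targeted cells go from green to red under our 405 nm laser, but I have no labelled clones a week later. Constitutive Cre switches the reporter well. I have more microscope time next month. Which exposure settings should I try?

Change the construct first. Your light already converts PhoCl, and Cre caged on both sides can stay inactive despite that, possibly because both links must separate. Put full-length Cre at the free N-terminus, followed by one PhoCl and two ERT2 domains joined by a short flexible linker. A single cut now detaches both anchors. To restrain leak, titrate a 24-hour doxycycline pulse starting near 50 nM, and illuminate just after washout. Experience with this design is narrow, so check labelling against induced organoids kept dark for five to six days.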